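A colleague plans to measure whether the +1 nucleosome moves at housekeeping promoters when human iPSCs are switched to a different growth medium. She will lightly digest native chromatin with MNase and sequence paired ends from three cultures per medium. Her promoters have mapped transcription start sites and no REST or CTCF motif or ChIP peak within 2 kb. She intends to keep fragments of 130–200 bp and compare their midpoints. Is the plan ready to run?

Most people would begin with the ordinary 130–200 bp nucleosome window, as she does, and here it is the right choice.

That window needs a second look when the regions being measured contain REST or CTCF sites. In lightly digested native chromatin, those sites can yield central fragments of about 122–137 bp, some of which pass the filter. The sizes rest on averages from one human iPSC line and its neural progenitors, and labs get different answers on whether such signal is bound factor or a fragile nucleosome. Someone studying those sites should check a plot of fragment length against motif distance before choosing limits.

Her promoters, however, have neither kind of site within 2 kb. A fragment centered on such a site cannot reach the +1 position. Raising the lower cutoff would only discard good core-length reads, so the work should go as follows.

1. Align the read pairs and keep properly paired, confidently mapped fragments, treating duplicates the same way in every library.

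2. Compare the overall length distributions to confirm that the cultures were digested to a similar extent, since digestion affects which nucleosomes are recovered.

3. Keep fragments of 130–200 bp and calculate each midpoint as (start + end) / 2.

4. Express midpoints relative to the transcription start site, reversing minus-strand genes so that downstream is always positive.

5. Smooth all samples identically and locate the first nucleosome peak downstream of each start site. Leave out promoters with too few reads to give a clear peak.

6. Calculate the difference in mean +1 position between media, and judge it against the variation among replicate cultures.

The plan is sound, and she should run it with the 130–200 bp window unchanged.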